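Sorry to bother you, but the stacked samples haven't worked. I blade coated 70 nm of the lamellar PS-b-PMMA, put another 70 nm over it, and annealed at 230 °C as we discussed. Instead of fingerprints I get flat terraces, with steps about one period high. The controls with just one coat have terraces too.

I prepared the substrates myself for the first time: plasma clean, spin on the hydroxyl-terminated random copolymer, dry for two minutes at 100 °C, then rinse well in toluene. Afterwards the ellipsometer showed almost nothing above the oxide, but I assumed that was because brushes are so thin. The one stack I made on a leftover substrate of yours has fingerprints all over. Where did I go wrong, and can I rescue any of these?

Your brush almost certainly never grafted. Two minutes at 100 °C removes solvent, but the hydroxyl ends need much more heat to bond to the oxide, so the toluene washed the polymer away. PMMA then wets the bare oxide, which makes the lamellae lie flat and form terraces. The fingerprints on the leftover substrate show that your coating, stacking and annealing are fine.

For the next batch:

1. Plasma clean as before, then promptly spin on the random copolymer from about 1 wt% in toluene at 2,000 to 3,000 rpm.
2. Bake at 230 to 250 °C for 10 to 15 minutes under nitrogen. Two days at 160 to 170 °C in a vacuum oven also works.
3. Let the substrates cool, rinse thoroughly in toluene and blow dry.
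4. Measure the thickness against a cleaned bare piece of the same wafer. Expect roughly 3 to 7 nm, which the ellipsometer will see easily. A water drop should sit at around 75 to 80 degrees.
5. Coat and anneal one single layer, and check for fingerprints before making more stacks.

If the brush still rinses off, check the hotplate's surface temperature and confirm that the bottle is the hydroxyl-terminated polymer. If the thickness is right but terraces persist, check that you used the same copolymer composition as on the leftover substrate.

Further annealing won't rescue the terraced films, because the problem is underneath them. You can reuse the substrates by sonicating in toluene, plasma cleaning and grafting as above. Keep the successful stack as your reference, and graft a whole wafer to cleave as needed, since brushes keep for weeks in a clean, dry box. And it's no bother, as this is an easy step to miss the first time.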